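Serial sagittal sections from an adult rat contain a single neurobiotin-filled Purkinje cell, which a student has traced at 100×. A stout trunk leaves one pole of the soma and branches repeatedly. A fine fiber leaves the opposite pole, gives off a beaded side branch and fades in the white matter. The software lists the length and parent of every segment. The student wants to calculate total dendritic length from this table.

Subtract the fine fiber and its side branch from the total traced length, and report the remainder as dendrite. The justification follows from how the table arose.

Tracer spreads into dendrites and axons alike, so the traced length is T = D + A, where D is dendritic length and A is labeled axonal length. Split A into the recognized axon with its collaterals, R, and any independently arising axon-like processes, E. Subtraction then gives T − R = D + E. The usual estimate is therefore too large by exactly E.

In a vasopressin magnocellular neuron, E can be substantial, because several axon-like processes may leave the soma and proximal dendrites. There, each process has to be followed to its end before it is assigned. A Purkinje cell has a single axon, so E = 0 and D = T − R. The beaded branch joins that axon and already belongs to R. Whatever axon continues unseen in the white matter is missing equally from T and R, leaving their difference unchanged.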